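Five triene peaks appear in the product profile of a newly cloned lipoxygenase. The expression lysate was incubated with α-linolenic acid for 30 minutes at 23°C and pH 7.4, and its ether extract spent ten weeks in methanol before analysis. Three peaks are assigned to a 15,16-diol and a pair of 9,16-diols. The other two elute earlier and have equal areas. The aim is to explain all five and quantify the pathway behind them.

Most people would first seek an enzymatic origin for every peak, reasoning that any epoxide would have vanished as quickly as leukotriene A4. Following the intermediate through the procedure leads elsewhere.

The 15,16-epoxytriene has mass 292. Adding water gives diols of 292 + 18 = 310. Some epoxide apparently survives incubation and extraction, however, and then meets methanol. Slow addition gives 292 + 32 = 324. Attack on either face of C9 explains the two equal 9-methoxy-16-hydroxy peaks, with no intentional trapping required.

Esterification adds 14, and silylation adds 72 per hydroxyl. Thus adducts become 324 + 14 + 72 = 410, while diols become 310 + 14 + 144 = 468. Each consumed one epoxide, so in moles, estimated epoxide = hydrolysis diols + methoxy adducts. The procedure follows from this.

1. Repeat the incubation. Since acid and water open epoxides, limit acidification, dry the extract and concentrate it without heat.
2. Analyze one share promptly and place another in methanol. Keep a third in about 1 mL of dry acetonitrile. Store at −80°C beneath argon in amber glass with PTFE-lined closures.
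3. Reduce and methylate each share with little time in methanol, and avoid acidic aqueous mobile phases.
4. Elute from silica with 0.7% isopropanol in hexane (210 nm), then 5% (270 nm). Collect, in order, the 13-hydroxide, any epoxy alcohol, the adducts, the 15,16-diol and the 9,16-diols.
5. Silylate and check the masses by GC/MS. Repeat after hydrogenation, expecting C9 fragments at m/z 201 for adducts and 259 for 9,16-diols.
6. If the pair develops in methanol alone, report it as artifactual and include it in the sum for the old sample.

Double dioxygenation can inflate the diol term. The argument also rests on indirect evidence from one enzyme system, with unknown rates, so test the acetonitrile share against the fresh one before trusting it.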